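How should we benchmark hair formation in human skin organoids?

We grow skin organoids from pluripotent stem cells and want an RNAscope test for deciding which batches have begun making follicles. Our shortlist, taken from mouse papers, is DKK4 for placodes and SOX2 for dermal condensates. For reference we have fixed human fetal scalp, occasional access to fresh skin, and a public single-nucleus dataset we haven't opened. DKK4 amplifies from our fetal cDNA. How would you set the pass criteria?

Most people would start by staining the fetal reference for DKK4 and requiring organoids to match it. However, that reference will probably be blank. DKK4 is essentially invisible in sections of uncultured human fetal skin, even though the placodes express other WNT targets. Successful amplification can come from trace RNA. Culture and WNT stimulation also induce the gene in skin, so organoid signal might reflect your medium.

1. Open the human dataset and inspect raw counts and the fraction of placode cells positive for each candidate. Multiply average log2 fold change by (fraction positive in placode / fraction positive in interfollicular epidermis). Shortlist genes scoring above 1.5, then confirm them in tissue, because mismatched stages or comparing nuclei with whole cells can mimic species differences.
2. Choose reference skin that was never cultured and is old enough. Placodes arise near week 10 in eyebrow and upper lip, week 12 in scalp, and weeks 13–14 in trunk.
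3. Find placodes using EDAR, FGF20 or SHH on the DKK4 section or its neighbour. This also verifies RNA quality.
4. Prove that the DKK4 probe works. Place fresh fetal skin on filters in DMEM with 5% fetal bovine serum, add 250 ng/mL WNT3A and 500 ng/mL RSPO2, and hold at 37°C for about 20 hours. Run a vehicle control in parallel.
5. Stain everything together with probes for the appropriate species. Anticipate abundant signal in mouse embryonic skin, none in native human skin, a little with vehicle and much more with stimulation.
6. Call the reference below detection if its EDAR-positive placodes are blank while stimulated skin stains. If both are blank, resolve the probe or stimulation problem first.

Build your pass criteria around EDAR, FGF20 and SHH. Avoid requiring SOX2, which misses the earliest human condensates. The DKK4 evidence is narrow, allows for fleeting expression and does not extend to organoids, so examine yours directly beside these controls.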